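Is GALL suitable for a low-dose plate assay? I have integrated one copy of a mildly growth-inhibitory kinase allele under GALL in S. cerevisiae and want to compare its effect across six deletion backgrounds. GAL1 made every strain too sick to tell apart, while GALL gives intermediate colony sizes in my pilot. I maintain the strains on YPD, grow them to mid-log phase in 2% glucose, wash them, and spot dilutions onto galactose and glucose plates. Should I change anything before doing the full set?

Go ahead with GALL. The situation to worry about is a damaging gene that has to remain off during growth in raffinose. Without glucose, silence depends on Gal80 inhibiting Gal4, and full inhibition needs two adjacent Gal4 sites. GALL keeps only one of that pair, which is probably why it leaks more in raffinose than the much stronger GAL1. For such a protocol, you would start with GAL1 and check leak with a stable single-copy reporter in raffinose.

Your cells stay in glucose right up to plating. Glucose adds Mig1 repression, which masks the difference between the two promoters, so that concern does not apply. Low induced output is exactly what your assay needs, and your pilot shows that the dose is useful.

Match the cell densities, wash away the glucose, and spot the same dilution series on both plates. Include an empty-vector version of each background so that you can separate poor growth on galactose from sensitivity to the kinase. Then compare each strain with its own control as usual.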